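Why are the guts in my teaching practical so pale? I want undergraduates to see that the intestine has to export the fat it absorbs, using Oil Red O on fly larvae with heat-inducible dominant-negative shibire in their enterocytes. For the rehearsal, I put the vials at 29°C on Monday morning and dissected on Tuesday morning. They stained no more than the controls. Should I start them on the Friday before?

Pale guts like these can arise when fat accumulates and then disappears before anyone looks. Inhibiting shibire, the fly dynamin, fills enterocytes with droplets in 3 to 6 hours, but most of that loading is gone by 24. Uptake may eventually fail too, although nobody has established this. A weekend is therefore unlikely to help. Transfer the larvae and controls to prewarmed food about 6 hours before class. Stage and diet could alter the timing, so rehearse with samples at 3, 6 and 9 hours.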